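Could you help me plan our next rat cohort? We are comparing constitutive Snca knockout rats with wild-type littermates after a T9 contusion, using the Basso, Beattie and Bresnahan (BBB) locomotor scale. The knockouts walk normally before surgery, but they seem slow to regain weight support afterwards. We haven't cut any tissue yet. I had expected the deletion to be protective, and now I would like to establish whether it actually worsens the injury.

Most people would first add shams and an activity test. Both can look normal while a weakness in dopamine signalling, exposed only by injury, holds back stepping. Your rats could have well-preserved circuits that receive too little drive, so test those circuits with a direct agonist, which bypasses dopamine release.

1. Pilot the D1/D5 agonist SKF-81297. The mouse dose is 1 mg/kg intraperitoneally, and 0.1 to 2 mg/kg is a starting range. The evidence is thin and comes from mice, so check dose and timing in rats.
2. Randomize both genotypes to drug or vehicle. On days 7 and 14, score BBB, inject, and rescore 15 minutes later with the same blinded raters.
3. Calculate post-injection minus pre-injection scores and test the genotype-by-treatment interaction.
4. Record movement time for 10 minutes with and without drug.

A temporary gain confined to knockouts, without extra activity, suggests weak drive, although it does not prove dopamine deficiency. No gain leaves the cause open. Build recovery curves from drug-free scores, and decide whether damage is worse from axon and neuron counts.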